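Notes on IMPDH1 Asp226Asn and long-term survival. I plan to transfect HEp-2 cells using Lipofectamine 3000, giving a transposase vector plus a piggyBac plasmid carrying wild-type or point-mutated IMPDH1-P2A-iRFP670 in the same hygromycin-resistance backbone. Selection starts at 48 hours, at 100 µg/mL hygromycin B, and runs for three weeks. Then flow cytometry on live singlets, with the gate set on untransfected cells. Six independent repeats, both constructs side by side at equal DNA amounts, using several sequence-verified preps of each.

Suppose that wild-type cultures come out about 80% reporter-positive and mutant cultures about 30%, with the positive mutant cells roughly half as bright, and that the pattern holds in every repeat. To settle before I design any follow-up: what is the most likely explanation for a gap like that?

Could the mutant plasmid simply transfect or express less well at the start? The constructs differ by one codon, share a backbone and go in at equal amounts, and several verified preps over six repeats rule out a bad batch. Selection also removes most of any delivery difference. Poorer transfection would give fewer founding colonies, but the survivors would still carry the transposon, and unintegrated plasmid is largely diluted away by three weeks. The 80% in wild type indicates that selection is working reasonably well. To get 30% through delivery alone, I would need a large, consistent transfection defect, and one codon offers no credible route to that.

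An unstable mutant protein would not explain the dimness either. P2A releases iRFP670 as a separate polypeptide, so fluorescence follows production of the enzyme largely regardless of how long the enzyme lasts.

That leaves what happens during three weeks of growth. If the mutant burdens cells, the highest expressers will divide more slowly or die, while cells that stay resistant with weak or silenced IMPDH1 expression take over. This predicts both fewer positives and dimmer remaining positives. The endpoint does not distinguish death from slower division, so that is the question for the follow-up.

The most likely explanation is that sustained Asp226Asn expression impairs survival or proliferation, so the cultures become enriched for cells making little or none of it.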